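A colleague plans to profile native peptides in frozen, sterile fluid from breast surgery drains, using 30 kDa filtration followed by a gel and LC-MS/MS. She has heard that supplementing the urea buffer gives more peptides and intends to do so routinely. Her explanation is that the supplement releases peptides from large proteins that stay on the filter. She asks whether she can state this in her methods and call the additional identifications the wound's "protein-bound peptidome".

She should keep the extraction and drop the claim. Acute wound fluid does give more bands and identifications when 0.05% RapiGest or 0.1% trifluoroacetic acid accompanies the 6 M urea. Release from large proteins is plausible but unproven. Better solubility could also account for the gain, and some peptides could be cut from proteins during preparation. Her proposed name assumes both that they were bound and that they existed in the wound.

She should incubate 100 µL of fluid with 300 µL of fresh buffered 8 M urea and 0.05% final RapiGest for 30 minutes before filtering, and repeat any sparse urea-only sample that way.

To examine cleavage, she can run equal volumes of three filtrates from one fluid: urea only, urea with RapiGest, and the latter after broad protease inhibitor treatment. An inhibitor-only blank belongs on the same gel. Persistent enrichment would support better extraction, without demonstrating binding.

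Her methods should say that RapiGest was included to increase peptide identifications, and her results should call the extras "additional peptides detected with RapiGest".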